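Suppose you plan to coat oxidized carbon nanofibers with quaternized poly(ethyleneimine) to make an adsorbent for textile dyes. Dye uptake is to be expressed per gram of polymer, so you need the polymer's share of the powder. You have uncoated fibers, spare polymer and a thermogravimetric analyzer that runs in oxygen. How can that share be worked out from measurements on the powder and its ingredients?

Start with what thermogravimetric analysis (TGA) records. Take one gram of dry powder with polymer fraction w. If the polymer burns away completely by 400 °C and the coated fibers lose a fraction c of their own mass, then:

Loss = w + (1 − w) × c

One reading leaves two unknowns. A blank correction takes c from bare fibers, which assumes that coating doesn't change how they burn. Even a perfectly flat blank cannot show that.

For oxidized multi-walled nanotubes with a non-covalent coating of quaternized hyperbranched poly(ethyleneimine), heated in oxygen, the loss below 400 °C far exceeds what the blank and the nitrogen-derived polymer content explain. The likely reason is that some tube carbon burns early and is counted as polymer. The effect isn't established for nanofibers, but they are combustible too, so don't assume they escape it.

Balance nitrogen instead. With N standing for nitrogen mass percentage, each ingredient contributes in proportion to its mass:

N_coated = w × N_polymer + (1 − w) × N_fibers

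Rearranging gives:

Polymer wt% = 100 × (N_coated − N_fibers)/(N_polymer − N_fibers)

The order of burning no longer enters, and the terms dictate the procedure.

1. Wash out unbound polymer, which would otherwise count as coating.
2. Dry the sample, since the balance has no term for water.
3. Measure nitrogen by elemental analysis in the coated fibers, the starting fibers and the very derivative you applied. Quaternization and counterions change the polymer's nitrogen content, so the parent polymer won't do.

To find out whether TGA could serve, combine weighed dry fibers and polymer in water near the expected ratio and dry without washing. Now w is known, and a blank-corrected result clearly above it means TGA overstates the loading.

Unless TGA recovers such known loadings, treat it as qualitative and base dye uptake on the nitrogen estimate.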